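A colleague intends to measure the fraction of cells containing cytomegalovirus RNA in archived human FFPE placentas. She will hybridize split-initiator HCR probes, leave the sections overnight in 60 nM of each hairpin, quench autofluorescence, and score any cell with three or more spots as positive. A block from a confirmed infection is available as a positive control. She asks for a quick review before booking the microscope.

Compare 6 and 60 nM hairpins first, on adjacent sections of the confirmed block, each with and without probes and all quenched and imaged alike. Overnight amplification at 60 nM can add nonspecific spots in FFPE tissue, and just three would make an uninfected cell positive. Her positive control alone would not expose that. At 6 nM, HCR detects viral RNA specifically in quenched placenta, and the dilution may lower her background. She should adopt 6 nM if infected cells keep their spots while probe-free counts decline or remain low.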